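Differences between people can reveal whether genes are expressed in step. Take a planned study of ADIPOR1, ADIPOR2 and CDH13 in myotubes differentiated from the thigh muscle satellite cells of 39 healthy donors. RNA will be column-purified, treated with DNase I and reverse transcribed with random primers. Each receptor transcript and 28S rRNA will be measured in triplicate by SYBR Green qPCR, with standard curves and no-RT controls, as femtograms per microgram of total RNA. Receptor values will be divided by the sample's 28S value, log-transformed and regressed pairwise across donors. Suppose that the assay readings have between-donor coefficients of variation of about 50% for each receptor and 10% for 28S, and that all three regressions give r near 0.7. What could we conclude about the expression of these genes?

If these correlations were to mislead you despite good standard curves and clean no-RT controls, the first place to look would be the shared denominator. An error in a donor's 28S value moves all three ratios together, and neither control would reveal it.

Your figures let us size that effect. On the natural log scale, a 50% coefficient of variation corresponds to a variance of about 0.22, and 10% to about 0.01. If the receptors were independent of each other and of 28S, division would produce a correlation of roughly 0.01/0.23, or 0.04. To reach 0.7 that way, 28S would have to vary more than the receptors do. Removing its contribution from your result leaves r at about 0.69, so the denominator cannot explain it. Regressing the unnormalised log values would show this directly.

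The other candidate is a sample-wide difference in RNA quality or reverse transcription that affects messenger RNAs but escapes 28S. To account for your result, it would need to move all three transcripts by roughly 40% between donors while 28S moved by no more than about 10%. With random priming, rRNA and mRNA share the same reaction, and with column-purified RNA from cultured cells, such a large selective effect is unlikely.

You could therefore conclude that ADIPOR1, ADIPOR2 and CDH13 transcript levels really do covary across these donors' myotubes, so that cultures high in one tend to be high in the others. Each pair shares about half its variance on the log scale, and with 39 donors the 95% interval for r is roughly 0.5 to 0.83. That supports coordinated expression. It leaves open whether the cause is a common regulator or a broader property of each culture, such as its extent of differentiation, and it does not establish the same relationship for the proteins.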